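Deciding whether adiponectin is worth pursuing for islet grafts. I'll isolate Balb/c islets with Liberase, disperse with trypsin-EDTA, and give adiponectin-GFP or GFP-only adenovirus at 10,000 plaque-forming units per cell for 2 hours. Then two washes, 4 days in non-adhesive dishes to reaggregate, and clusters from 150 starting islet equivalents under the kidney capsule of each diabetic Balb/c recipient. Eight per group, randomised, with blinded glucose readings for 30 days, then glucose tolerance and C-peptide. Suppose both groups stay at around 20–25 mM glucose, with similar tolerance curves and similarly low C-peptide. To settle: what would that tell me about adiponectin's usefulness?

Let's ask what has to be true for this comparison to test adiponectin. We need enough living, secreting beta cells that an improvement could move blood glucose. At 20–25 mM with low C-peptide, neither group shows that we had them.

The viral dose is our first suspect. Dispersed islet cells are readily transduced at roughly 10–100 plaque-forming units per cell, and we are giving a hundred to a thousand times that, with total particles higher still. At that load, substantial cell death and impaired secretion are likely. Washing won't remove internalised virus, and surviving cells may attract antiviral inflammation even in a syngeneic host. The GFP control matches this injury between arms, but it cannot reveal it or stop it from swamping a benefit.

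Then we have the graft size. Even intact, 150 islet equivalents is a marginal mass in a mouse, and we count ours before trypsin, infection and four days of reaggregation. If we lose half, a plausible rough figure, we implant the equivalent of 75. Adiponectin could then improve survival by half again and still leave every mouse diabetic. Low C-peptide would have some chance of exposing a large benefit, but little if both grafts are near the floor.

So this result would tell us that adiponectin did not rescue this preparation, and very little about its usefulness. The likeliest reading is that both arms received too little functioning tissue. Before dropping it, we should titrate the virus over roughly 10–300 units per cell, measuring day-four recovery, viability, glucose-stimulated insulin release and adiponectin secretion. We should then dose grafts by recovered viable mass, include untransduced reaggregates and intact islets, and choose a mass at which some GFP controls recover. No benefit under those conditions would be a meaningful negative.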